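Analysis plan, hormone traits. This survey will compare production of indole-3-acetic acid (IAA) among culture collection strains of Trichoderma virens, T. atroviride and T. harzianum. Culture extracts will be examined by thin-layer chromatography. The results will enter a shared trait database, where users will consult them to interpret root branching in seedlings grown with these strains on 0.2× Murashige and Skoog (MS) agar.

The usual first choice would be one screen in potato dextrose broth with tryptophan. However, some strains positive there show no IAA in tryptophan-fed liquid MS while still promoting lateral roots on MS agar. Others give a spot in both. We will therefore test every strain in both media, with and without tryptophan, recording spot position, colour, tryptophan dependence and auxin reporter activity. Negatives will require successful spike recovery. Entries will be listed by strain and medium, and statements about IAA's role in branching will await mass spectrometry of the co-culture.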